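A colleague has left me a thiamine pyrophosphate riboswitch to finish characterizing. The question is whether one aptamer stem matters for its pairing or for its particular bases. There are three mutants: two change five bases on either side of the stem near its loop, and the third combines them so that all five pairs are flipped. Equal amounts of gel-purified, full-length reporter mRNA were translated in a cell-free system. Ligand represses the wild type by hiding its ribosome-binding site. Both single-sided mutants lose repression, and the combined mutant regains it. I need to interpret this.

Five flipped pairs beside a loop would concern me in an intrinsic terminator. There, a fully complementary replacement can still let RNA polymerase escape, so I would introduce flips individually and test each terminator with its aptamer removed.

Here, though, the reactions started with purified, full-length mRNA, and regulation acts on ribosome binding. Transcription was over before the assay began. No change in termination can contribute to these signals, and terminator-only constructs would have nothing to test.

I can treat this as an ordinary disruption and rescue experiment. For each RNA, I will subtract the no-mRNA blank and divide output without ligand by output with ligand. I will plot those repression ratios with their replicate variation and show the underlying signals as well.

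Changing either strand removes regulation, and restoring complementarity with different bases brings it back. I will report that the results support a requirement for pairing in this stem, and that the original bases at those five pairs are not essential under our conditions.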